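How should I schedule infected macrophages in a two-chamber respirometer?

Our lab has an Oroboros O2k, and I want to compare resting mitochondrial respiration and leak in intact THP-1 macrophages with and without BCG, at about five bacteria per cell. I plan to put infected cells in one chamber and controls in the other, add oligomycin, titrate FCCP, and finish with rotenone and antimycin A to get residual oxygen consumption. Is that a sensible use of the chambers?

Residual oxygen consumption in heavily infected macrophages can depend on what you added beforehand. FCCP followed by rotenone and antimycin A can increase it, probably through an oxidative burst. Subtract that from earlier states and both resting respiration and leak come out too low, or negative if the residual exceeds your starting rate. Since the response comes from the cells, using a chamber offers no protection.

Use the two chambers for the same sample, and keep FCCP out of one.

1. Wash away extracellular bacteria and test the final wash for oxygen uptake. Divide one cell suspension equally between the chambers.
2. Record a stable baseline in both, then add oligomycin.
3. Titrate FCCP into one chamber while adding matching volumes of solvent to the other. Clean thoroughly between runs to avoid carrying over uncoupler or inhibitors.
4. Add rotenone and antimycin A to both at the same time, and express all fluxes per million cells.
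5. Take the lowest settled post-inhibitor flux in the solvent chamber as the background. Replicate the pairs, aiming for about six, and average it.
6. Subtract this background from the baseline flux to get basal respiration, and from the oligomycin minimum to get leak. ATP-linked respiration is baseline minus the oligomycin minimum and needs no correction.
7. Repeat for uninfected cells. They need their own background, because infection can raise it even without FCCP.

Paired traces should agree until the titration, and leak should sit between zero and basal respiration. If you also report maximal respiration, subtract each chamber's residual from the FCCP peak in turn and say whether your conclusion holds both ways. The true background during that peak is unknown, so spare capacity deserves caution too.

The evidence is limited and comes from plate assays, so treat your first pairs as a pilot. If their residuals consistently match, your original schedule is fine.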